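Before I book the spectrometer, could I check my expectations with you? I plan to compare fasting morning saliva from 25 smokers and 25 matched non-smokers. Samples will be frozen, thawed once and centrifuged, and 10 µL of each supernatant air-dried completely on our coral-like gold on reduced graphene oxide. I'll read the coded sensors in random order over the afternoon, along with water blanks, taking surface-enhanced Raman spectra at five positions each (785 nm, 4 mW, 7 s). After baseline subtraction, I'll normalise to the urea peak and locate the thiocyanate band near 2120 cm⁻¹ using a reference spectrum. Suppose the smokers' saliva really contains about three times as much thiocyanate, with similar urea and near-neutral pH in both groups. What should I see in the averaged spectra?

Let's start with what could change while the sensors wait. Volatile metabolites can evaporate over an afternoon, but our ratio depends only on thiocyanate and urea. At near-neutral pH, thiocyanate is an anion and dries as a salt, while urea is effectively nonvolatile. We would need large, unequal losses to erase a threefold difference, and random reading order spreads any small drift across both groups.

Next we should ask whether intensity tracks concentration. Thiocyanate binds gold strongly, so the best sites may begin to fill and compress the difference. Erasing it would require both groups to be near saturation, which is less likely with chloride, proteins and other salivary components competing for the surface. Similar urea levels make normalisation reasonable for correcting local enhancement, although they don't guarantee a linear response.

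We should therefore see a clearly stronger urea-normalised band near 2120 cm⁻¹ in the smokers' average, with a weaker one in non-smokers and none in the water blanks. It should be roughly threefold if the response is linear and somewhat less if sites are filling, with some overlap between individuals and no meaningful trend with waiting time. Go ahead and book, adding spiked saliva standards if you want concentrations.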